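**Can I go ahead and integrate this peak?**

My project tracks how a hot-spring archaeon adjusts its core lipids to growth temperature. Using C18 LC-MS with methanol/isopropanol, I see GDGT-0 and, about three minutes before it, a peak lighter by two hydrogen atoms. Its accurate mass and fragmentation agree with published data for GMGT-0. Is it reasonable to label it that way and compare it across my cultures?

**Best answer:** Yes, it is. Expecting a bridged lipid to come off C18 early causes trouble with the branched compound brGMGT-1a, which tends to appear as two peaks less than a minute after brGDGT-1a. Your GDGT-0 and GMGT-0 are archaeal isoprenoid tetraethers, though, and in that family the bridged form normally leads by a few minutes. The retention order therefore agrees with your mass and fragmentation evidence, and you have no reason to shift the search later. Integrate the peak as GMGT-0, normalise to your internal standard, and compare the cultures as planned.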